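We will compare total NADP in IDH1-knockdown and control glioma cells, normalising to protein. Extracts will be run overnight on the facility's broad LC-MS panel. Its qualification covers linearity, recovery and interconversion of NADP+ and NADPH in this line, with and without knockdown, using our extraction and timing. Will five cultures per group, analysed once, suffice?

**Review**

Slower growth after knockdown is the obvious worry, but protein normalisation allows for it. More interesting is the wait before measurement, since unprotected molecules can deteriorate during handling, as worm RNA probably does while slow lysis leaves nucleases active. Broad panels can even reverse an NADP comparison, probably through unequal decay and interconversion. That requires a workflow that distorts the cofactors, however, and yours is already validated for both forms in both groups over this interval.

No separate remeasurement is needed. Five independent cultures per group is a reasonable design, so run the panel as proposed. Add the amounts of the two forms, divide by protein, and report the fold change with its confidence interval, showing each form alongside.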